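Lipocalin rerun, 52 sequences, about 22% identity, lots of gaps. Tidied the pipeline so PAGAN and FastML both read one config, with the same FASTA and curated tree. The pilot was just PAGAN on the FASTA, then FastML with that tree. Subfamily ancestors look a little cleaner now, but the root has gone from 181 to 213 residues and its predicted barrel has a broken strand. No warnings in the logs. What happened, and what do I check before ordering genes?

The tidy-up most likely changed your alignment. In the pilot, PAGAN built its own guide tree, whereas now it probably uses your curated one. In divergent, gappy families, especially with short internal branches and long tips, even the correct guide tree can make PAGAN's root worse while subfamilies improve. Why is unclear, but the extra length probably comes from homologous residues split into separate columns, which FastML then keeps. Neither program would warn you.

I'd check these in order:

- Rerun PAGAN without the curated tree, still giving that tree to FastML. A root near 181 residues confirms the cause. In that case, give the two trees separate config entries and let PAGAN build its own when the root is your target.
- Map the 32 extra residues onto both alignments. Look for the broken strand split into staggered blocks, or columns occupied on only one side of the root.
- Check the curated tree's rooting and branch lengths, since PAGAN uses both and expects substitutions per site.
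- If the root stays long, compare FastML's indel method and cutoff with the pilot's, and confirm you extracted the same node.

Don't order the 213-residue root yet, but don't assume the pilot is right either. Reconstruct from MAFFT L-INS-i, which suits a single domain and tends to recover deep ancestors better than PAGAN. Compare with a structure-guided alignment and with PRANK, which usually does benefit from your tree, and favour segments that survive across methods. Look for eight intact strands, the conserved lipocalin motifs and any expected disulphides. If a loop remains ambiguous, order both versions.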